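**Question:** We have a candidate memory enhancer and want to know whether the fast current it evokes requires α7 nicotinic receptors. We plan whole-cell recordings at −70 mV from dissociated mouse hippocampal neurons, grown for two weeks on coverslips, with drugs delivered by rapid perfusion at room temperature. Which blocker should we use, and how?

**Best answer:** Whenever you argue from a blocker's failure, you assume that it arrived. Something lying between a reagent and its target can make a sensitive target seem indifferent. Worm larvae, for instance, stain falsely negative if their cuticle is insufficiently digested to admit antibodies.

The standard α7 antagonist, methyllycaconitine (MLA), can have this trouble in living mice. Injected at 10 mg/kg, it may occupy only about 16% of brain receptors. Reports vary, so people doing those experiments should check occupancy and consider NS-6740, which reaches about 98%.

That problem requires a blood–brain barrier, however, and your neurons sit directly in the solution. Use MLA in the ordinary way. Record stable responses, perfuse about 10 nM for several minutes, reapply your compound with MLA present, and wash out. Reversible loss of the current supports α7 involvement.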